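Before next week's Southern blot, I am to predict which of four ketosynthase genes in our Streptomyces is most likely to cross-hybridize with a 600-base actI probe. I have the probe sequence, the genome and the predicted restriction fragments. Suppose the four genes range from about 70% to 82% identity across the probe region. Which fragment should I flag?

Moderate scores would worry me if I were assigning a product, because a Streptomyces producer can trail another cluster on every core gene. Labs differ on that, and I would check expression against production. But my question is only about DNA pairing, which depends on sequence similarity whatever the cluster makes.

Ordinary ranking therefore fits. I'll align each gene to the probe, compare identity over that region alone, and note coverage and long uninterrupted matches. Then I'll flag the fragment carrying the closest match as the likeliest cross-hybridizing band.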